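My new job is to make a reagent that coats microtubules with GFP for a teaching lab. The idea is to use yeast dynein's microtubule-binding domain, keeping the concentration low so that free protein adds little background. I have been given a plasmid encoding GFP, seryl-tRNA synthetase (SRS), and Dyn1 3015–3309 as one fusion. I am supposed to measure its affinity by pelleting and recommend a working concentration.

I need tight binding, and these boundaries work against me. Starting at 3015 gives the behavior of the weak 89:82 stalk register, whereas starting at 3019 gives 85:82. Compensating with extra protein would raise my background.

Even 3019–3309 needs a K3077C/A3250C disulfide for full strength, which would rule out reducing buffers. I have no use for the native stalk, so I will graft Dyn1 3097–3220 onto SRS's coiled coil. The insert needs 23 residues of the outgoing SRS helix before the domain and 29 of the return helix after it, with no flexible linkers. GFP can sit at the N-terminus. I will express at 16 °C and purify at pH 8.0.

Then I will pellet both versions with excess polymerized tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). I expect the graft near 1 µM, around ninefold tighter, but that gain is loosely established. I will use my own Kd, remembering that a free reagent concentration equal to it fills about half the sites.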